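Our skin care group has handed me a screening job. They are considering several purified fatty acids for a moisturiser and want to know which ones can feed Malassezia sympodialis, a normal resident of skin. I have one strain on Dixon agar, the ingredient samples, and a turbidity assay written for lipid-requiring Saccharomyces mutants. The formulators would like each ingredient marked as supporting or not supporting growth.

A rushed screen could label a perfectly good nutrient as "does not support growth". The assay I was given uses Brij-58. That is fine for Saccharomyces, but starved M. furfur and M. pachydermatis will not grow in it even with 1 mM palmitic or oleic acid. Both grow efficiently on those acids in 1% Tergitol NP-40, which does not feed them alone.

I cannot assume that M. sympodialis behaves identically, so the carrier test comes first. I will suspend colonies in Tween-free water and starve about 5 million cells per ml in unsupplemented minimal medium for three days, shaking at 33°C. Otherwise, residual lipid could pass for a weak positive. Returning some to Dixon medium will show whether this species survives the treatment.

Next I will compare 1% Brij-58 and 1% Tergitol NP-40 (not Nonidet), each with and without 1 mM palmitic acid, following OD600 for 72 hours against cell-free blanks. I will screen ingredients only in a carrier that gives growth with the acid and none without it. If neither qualifies, I cannot report any negatives.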